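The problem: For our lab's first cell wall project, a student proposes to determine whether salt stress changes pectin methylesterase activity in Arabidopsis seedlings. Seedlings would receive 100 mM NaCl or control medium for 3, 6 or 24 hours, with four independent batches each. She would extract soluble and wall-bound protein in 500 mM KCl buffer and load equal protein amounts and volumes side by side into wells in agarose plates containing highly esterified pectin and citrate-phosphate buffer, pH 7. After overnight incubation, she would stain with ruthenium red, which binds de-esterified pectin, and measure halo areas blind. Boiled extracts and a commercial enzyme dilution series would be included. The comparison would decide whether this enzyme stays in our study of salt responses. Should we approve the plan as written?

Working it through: I want to know whether either outcome would support the decision resting on it. The measurement itself looks sound. Independent batches and blind scoring address noise and bias, boiled extracts expose nonenzymatic staining, and the dilution series calibrates halo area. Could sodium carried over from treated seedlings enlarge the halos? It should be small beside 500 mM KCl, so I can drop that.

Yet that same reasoning bothers me. If extraction erases the ionic difference between treatments, it also erases any effect that depends on that difference. I know from the general biochemistry of plant pectin methylesterases that cations strongly affect their activity, partly by loosening their binding to negatively charged pectin. They also respond to wall pH and to inhibitor proteins, whose binding often weakens near neutrality. So 100 mM NaCl could change how fast existing enzyme works in the wall without changing its amount.

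The student would strip that enzyme out in high salt and let both samples work overnight in identical gels at pH 7. Her halos would mostly report extractable enzyme capacity. A difference would be informative, but identical halos could occur even if activity in the seedlings had changed substantially. I cannot say that this will happen, though the mechanism is plausible enough that I would not trust a negative. More batches or time points would not help, and we might discard the enzyme for the wrong reason.

What would preserve evidence of its action in the plant? The pectin itself would. She could set aside seedlings from each batch, prepare alcohol-insoluble walls, and measure methanol released by saponification relative to uronic acid. That is manageable for a lab new to walls. New pectin deposition also affects this ratio, so a shift would not prove the mechanism, but it would justify keeping the enzyme under study.

I will not approve the plan as written. I will approve it with wall methylesterification measured alongside the halos, and with a change in either readout sufficient to keep the enzyme in.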